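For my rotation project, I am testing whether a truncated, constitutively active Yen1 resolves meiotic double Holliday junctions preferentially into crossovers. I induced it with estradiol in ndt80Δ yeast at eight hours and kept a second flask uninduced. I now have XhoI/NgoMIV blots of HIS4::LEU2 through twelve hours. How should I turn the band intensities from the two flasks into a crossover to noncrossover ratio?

**Best answer:** You need another experiment. Arrested cells keep making breaks, and Yen1 probably cuts young intermediates that would have become noncrossovers anyway. Subtracting your uninduced flask can therefore make unbiased cleavage look crossover-specific.

Put REC104-FRB into an anchor-away background. Once about 80–85% of cells are fully synapsed, add 1 µg/mL rapamycin to stop new breaks. Induce roughly an hour later, having confirmed that junctions and both products plateau with rapamycin alone. Within the flask given both drugs, divide the crossover gain since induction by the noncrossover gain. Unbiased resolution gives about one.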